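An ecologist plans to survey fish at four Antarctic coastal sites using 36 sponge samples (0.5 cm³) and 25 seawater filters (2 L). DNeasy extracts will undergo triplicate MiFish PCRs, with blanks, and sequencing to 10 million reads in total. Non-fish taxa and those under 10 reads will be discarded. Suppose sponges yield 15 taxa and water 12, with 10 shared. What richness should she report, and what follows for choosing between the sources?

The combined count is 15 + 12 − 10 = 17 taxa, with five found only in sponges and two only in water.

Insufficient sequencing could hide rare fish, but 10 million reads across 61 samples averages roughly 160,000 each before blanks and filtering. Even if only a tenth were usable fish reads, the ten-read cutoff would represent about 0.06% of a sample. For a relatively species-poor Antarctic coastal fauna, depth is unlikely to be limiting. Some rare fish may never enter a sample, which makes the count a minimum without invalidating it.

Unequal sampling matters more for ranking the sources. Sponges have 44% more samples, which could account for some of a three-taxon lead if those taxa occur only once or twice. Rarefying to equal sample numbers within sites would show this from the existing data, and would leave the observed total unchanged.

She should report an observed richness of 17 fish taxa: 15 from sponges, 12 from water and 10 shared (59%). Sponges recovered 88% of the total and water 71%. Both are workable and give broadly similar inventories, and the small difference does not establish that sponges are superior. Using both gives the fullest list, while a single source can reasonably be chosen on access, filtration logistics and collection impact.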